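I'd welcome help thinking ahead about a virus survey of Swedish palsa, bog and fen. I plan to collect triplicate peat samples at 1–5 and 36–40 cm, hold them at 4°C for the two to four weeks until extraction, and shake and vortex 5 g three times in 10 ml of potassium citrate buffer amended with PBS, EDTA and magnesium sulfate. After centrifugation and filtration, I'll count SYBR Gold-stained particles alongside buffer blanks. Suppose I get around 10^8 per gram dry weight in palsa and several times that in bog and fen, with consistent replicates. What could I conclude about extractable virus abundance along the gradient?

Let's begin with the weeks in the fridge, where viruses can decay and microbes can keep producing them. To create our gradient, storage would have to change palsa counts severalfold relative to the other habitats. These peats normally sit at low temperatures, and counting needs only intact particles, which outlast infectivity. Some drift is plausible, but a differential that large is unlikely. Both depths should also lie in the seasonally thawed layer if we sample in late summer, and refrigeration adds no freezing step.

Next we ask what we are counting. Buffer blanks cover reagent particles, but not DNA-containing vesicles or tiny cells from peat, so we call these virus-like particles. Such impostors would need to dominate the wetter samples to explain the difference, and we have no particular reason to expect that. Recovery may also vary with peat type, but our claim about extractable abundance already allows for this.

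Finally, we look at the denominator. Peat at 75% water has two and a half times the dry matter per wet gram of peat at 90%. Our dry-weight comparison is valid, but the contrast could shrink considerably per wet gram or per volume, so we should report moisture too.

We can conclude that bog and fen yield several times more extractable virus-like particles per gram of dry peat than palsa, at around 10^8, consistent with higher abundance in the thawed, wetter habitats. That does not rank bog against fen, or establish total abundance or infection rates.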